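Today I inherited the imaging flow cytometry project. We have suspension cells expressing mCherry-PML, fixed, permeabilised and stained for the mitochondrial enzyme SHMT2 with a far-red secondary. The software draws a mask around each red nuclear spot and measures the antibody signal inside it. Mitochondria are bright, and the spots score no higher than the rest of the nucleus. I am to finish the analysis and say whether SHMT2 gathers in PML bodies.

First I need to run this antibody on bodies that I know contain SHMT2. An antibody can label mitochondria and nucleoplasm yet miss its target in nuclear puncta, and collecting more events would only repeat that error. Anti-mCherry staining would test penetration while leaving epitope masking unchecked.

I will express GFP-SHMT2 with its epitopes intact and its mitochondrial presequence deleted, alone and with mCherry-PML, and stain those tubes alongside the samples. After gating to include dim expressers, I will mask spots by GFP and confirm that the antibody recognises diffuse fusion. For GFP and far-red, I will divide spot intensity by nearby nucleoplasmic intensity, both background-subtracted. Endogenous samples get their own acquisition settings.

If both channels rise together in PML bodies, I can report no detectable enrichment of native SHMT2. If only GFP rises, or the fusion never reaches the bodies, the question stays open. The fusion's location proves nothing about native protein. Evidence for this failure is thin, so these tubes must tell me whether it affects us.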